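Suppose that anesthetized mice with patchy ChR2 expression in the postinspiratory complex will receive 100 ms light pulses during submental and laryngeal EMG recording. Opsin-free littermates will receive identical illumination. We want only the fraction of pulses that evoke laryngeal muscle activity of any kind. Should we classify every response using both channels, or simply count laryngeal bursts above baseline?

Heating is the obvious worry, but the littermates will reveal any response to light alone.

More interesting is that the stimulus reaches only part of a coordinating network. Partial recruitment can set muscles working without organizing them, so activity gets mistaken for a complete behavior. Here, patchy expression could make uncoordinated bursts pass for swallows.

Indeed, limited evidence suggests that sparse, uneven ChR2 can activate both muscle groups with the laryngeal peak first, in bursts that stay within the pulse and lengthen with it. Anyone counting swallows would need a separate category for these.

Our endpoint, however, is laryngeal activity of any kind. A swallow, a reversed response and ordinary laryngeal activation all contain a laryngeal burst. Reversed responses may well occur, but moving a trial among these categories cannot change the total. Count the pulses that evoke a laryngeal burst above baseline, and divide by the number delivered.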